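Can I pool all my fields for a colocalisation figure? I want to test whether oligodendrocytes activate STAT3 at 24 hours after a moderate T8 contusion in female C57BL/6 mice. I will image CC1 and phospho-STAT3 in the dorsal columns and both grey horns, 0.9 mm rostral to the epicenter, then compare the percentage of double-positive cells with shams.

Keep the horns separate. At that time and distance, grey matter neurons stain in the CC1 channel, so apparent oligodendrocyte activation there may be neuronal. Your shams will look fine because the signal follows injury. CC1 is still usable in them and in the injured dorsal columns, with a no-primary control on injured tissue.

For the injured horns, require independent confirmation. I would try a non-mouse SOX10 antibody alongside CC1, which should leave neurons out. If you cannot confirm those cells, describe them as unresolved, possibly neurons, and make your oligodendrocyte claim for white matter alone.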